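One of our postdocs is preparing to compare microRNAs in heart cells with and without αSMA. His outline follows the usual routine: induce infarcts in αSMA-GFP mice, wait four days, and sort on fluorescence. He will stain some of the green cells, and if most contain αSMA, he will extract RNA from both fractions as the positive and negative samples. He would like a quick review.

His stain will look reassuring, because most GFP-positive cells in these hearts contain αSMA on day 4. However, about four in five αSMA-positive cells lack GFP at that point, and all of those will enter his negative sample. Staining only green cells cannot reveal them. By day 10, reporter and protein agree closely in both directions, so the later harvest supplies the cells he wants, at the price of the early biology. He should sort on day 10 and stain a portion of the GFP-negative fraction before calling it αSMA-negative.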